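Beneath the sharp peaks in an NMR spectrum of fecal extract there can be a broad hump, probably from leftover macromolecules. I read that integrating a peak includes the hump below it, so scarce metabolites look more abundant than they are.

My other reading concerned drug tests on red fluorescent parasites inside macrophages. Some plant flavonols add light of their own, probably from compound retained in the cells, which passes for surviving parasites. In both cases, the instrument totals two sources and the analyst sees one.

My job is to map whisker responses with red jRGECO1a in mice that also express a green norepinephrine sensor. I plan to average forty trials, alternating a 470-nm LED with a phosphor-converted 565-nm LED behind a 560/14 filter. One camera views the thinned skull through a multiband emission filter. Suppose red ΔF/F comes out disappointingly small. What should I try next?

My red frames are totals too, since the camera accepts green light throughout. Any green fluorescence would sit under the calcium signal like the NMR hump, and, like the flavonol, would come from something I put there myself. The direction differs, though. I divide by baseline, so extra light shrinks my answer, and I might blame weakly responding cortex. More LED power would simply raise both contributions.

The hardware provides a route. Phosphor-converted 565-nm LEDs have a second peak near 425 nm, which can get through the excitation filter and excite green sensors. I'll put a 450-nm longpass in that LED's path and image a green-only specimen with and without it. If brightness falls by more than the normal transmission loss, I'll repeat the maps with the filter installed before interpreting or unmixing anything.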